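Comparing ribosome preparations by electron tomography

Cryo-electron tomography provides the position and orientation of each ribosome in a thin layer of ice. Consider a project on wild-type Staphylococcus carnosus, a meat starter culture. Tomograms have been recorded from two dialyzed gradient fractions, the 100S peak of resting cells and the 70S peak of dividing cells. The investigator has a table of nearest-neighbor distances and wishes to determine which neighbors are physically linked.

The 70S tomograms should not define the distribution expected by chance. Staphylococci possess long-form hibernation promoting factor (HPF), whose two linked copies can ride on a single ribosome. The unoccupied copy is thought to bind a vacant ribosome after the fraction is collected. True dimers may consequently be common in both specimens, and subtracting one distribution from the other would erase real signal.

Analyze each specimen as a mixture. First, use orientations as well as distances to identify a repeated 30S–30S contact, permitting rotation between partners. Next, check the assignments by eye and compute 2D/(2D+M), where D counts dimers and M counts monomers. This gives the paired fraction in the ice, which need not match that in the cell. Finally, classify pairs from both specimens jointly, tracking their origins, and combine them if the origins intermingle.

An experimental baseline requires a strain without HPF or its C-terminal dimerization domain. Because support for pairing after fractionation is still sparse, its extent must be measured for each preparation.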